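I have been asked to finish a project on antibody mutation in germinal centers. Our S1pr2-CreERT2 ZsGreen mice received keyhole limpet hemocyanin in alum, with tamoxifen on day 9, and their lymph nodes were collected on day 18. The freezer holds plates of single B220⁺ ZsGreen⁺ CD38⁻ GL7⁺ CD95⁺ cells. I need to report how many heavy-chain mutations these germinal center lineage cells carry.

The cells are CD38⁻ GL7⁺ CD95⁺, so they were germinal center residents when sorted. I would want a division reporter for labeled CD38⁺ GL7⁻ memory, because this driver also marks activated cells that become memory directly. Reports on the extent of that mixture vary, so it needs checking in any memory sort. My plates contain a population whose identity is already established by its surface markers. I will confirm the saved gates, sequence the heavy chains, align them to germline, and summarize mutations per mouse as usual.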